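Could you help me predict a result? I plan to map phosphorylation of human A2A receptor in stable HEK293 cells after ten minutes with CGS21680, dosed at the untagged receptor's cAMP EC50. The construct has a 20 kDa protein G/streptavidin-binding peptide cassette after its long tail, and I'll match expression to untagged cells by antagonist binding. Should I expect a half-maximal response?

You are borrowing a dose from a native molecule for one that carries extra bulk near its working surface. Such additions can upset one interaction and spare others. Even sparse dye labels can alter how peptides appear to mix in fibres, probably by changing the forces between them.

Here the addition is your cassette, and the surface is the one that G proteins use. Expect far less than half-maximal cAMP, so you could mistake weak stimulation for a lack of regulated phosphorylation.

On A2A, that C-terminal cassette shifts the agonist curve about 20-fold to the right, probably by compromising Gs coupling. Antagonist affinity remains normal, so your binding assay won't warn you. A long tail is no guarantee of tolerance. Move the cassette to the N-terminus, which gives wild-type responses even though it is short and lacks a signal peptide. Then take your dose from full cAMP curves, confirming that about three clones match untagged cells with similar receptor numbers.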